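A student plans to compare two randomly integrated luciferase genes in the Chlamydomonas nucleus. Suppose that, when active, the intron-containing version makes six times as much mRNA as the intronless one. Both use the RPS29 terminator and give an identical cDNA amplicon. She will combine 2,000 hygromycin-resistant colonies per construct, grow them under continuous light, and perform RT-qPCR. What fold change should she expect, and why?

Model answer: Unequal primer efficiency is the usual concern, but the identical amplicon removes it. More important is that the sixfold figure describes active clones, whereas the sample includes every survivor of selection. A mixture's signal can be modelled as f × m + b, the active fraction times its mean level, plus background. As f falls, b takes over, however large the sample.

Here f is the share of resistant colonies expressing luciferase, which can lie anywhere from under 5% to about 80%. If it is high and similar for both genes, she should see roughly sixfold. If it is low, she may see almost no difference and wrongly dismiss the intron. Dilution is the probable explanation for such flattening, but evidence is sparse and experience varies between laboratories.

She therefore needs to measure f before extracting RNA. She should grow about 160 randomly picked colonies per construct for three days in 96-well plates, then score parent-subtracted luciferase per unit of chlorophyll fluorescence. If positives are scarce, she should retest the top five of each, pool equal cell numbers for RNA, and replicate with independent transformations. Her fold change will then describe top expressers, and should appear beside each construct's expressing fraction.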